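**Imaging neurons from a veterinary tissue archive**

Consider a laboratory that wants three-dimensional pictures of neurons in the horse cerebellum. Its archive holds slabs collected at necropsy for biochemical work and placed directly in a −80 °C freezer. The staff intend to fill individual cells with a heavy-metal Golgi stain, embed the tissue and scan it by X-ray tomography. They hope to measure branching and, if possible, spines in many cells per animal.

The most important choice is the incubation temperature. Conventional protocols use room temperature or 37 °C to hasten diffusion, but unfixed brain that has been thawed undergoes rapid self-digestion, or autolysis. Many cells probably deteriorate before the stain arrives. Sparse labelling then tempts the worker to add heat, which makes matters worse. In human material, staining near 0 °C can yield roughly four times as many neurons as room temperature, with many more spines.

Begin by chilling Golgi-Cox solution made with 1% mercuric chloride, 1% potassium dichromate and 1% potassium chromate. These salts are toxic and require protective equipment and hazardous-waste disposal. Do not substitute a silver nitrate recipe, which tends to label vessels when used cold.

Let the tissue thaw only until it can be trimmed to 3 mm, and submerge it without delay. Seal the jar and keep it in a light-tight ice-water bath, topping up the ice throughout. Refrigeration at 4 °C is an acceptable alternative. Exchange the liquid for fresh, chilled solution on days 1, 8, 15, 22 and 28, and take the slabs out on day 30. Halving this time gives a similar number of cells but poorer detail.

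Embed the slabs for tomography in paraffin. Put a spare piece in 30% sucrose for three days and cut 100 µm cryosections. Under the light microscope, count somata per field, spines per 100 µm and Sholl intersections. Spines and branching show whether filling is complete, whereas soma counts level off early. Omit stained vessels from tracings, and verify separately that the scanner resolves spines.

The price of cold is a somewhat shorter visible dendritic reach. Moreover, the evidence is slight and comes mainly from human cerebellum. For horses, test a warmer piece from the same animal, region and depth, especially if distal branches matter.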